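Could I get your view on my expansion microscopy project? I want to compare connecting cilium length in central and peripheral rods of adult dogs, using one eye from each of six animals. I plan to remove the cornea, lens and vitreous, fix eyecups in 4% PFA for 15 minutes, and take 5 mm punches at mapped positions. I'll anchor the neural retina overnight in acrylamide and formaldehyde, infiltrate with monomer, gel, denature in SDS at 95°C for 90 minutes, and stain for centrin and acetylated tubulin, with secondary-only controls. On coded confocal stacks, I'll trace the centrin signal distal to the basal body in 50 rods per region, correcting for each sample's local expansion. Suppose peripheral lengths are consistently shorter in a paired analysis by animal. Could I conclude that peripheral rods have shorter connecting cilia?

The measured quantity is the length of a centrin-stained segment in a swollen gel, so the question is what could shorten it peripherally if the cilia were actually equal. Centrin lines the inner scaffold along the connecting cilium, making it a suitable marker. It also occupies the centrioles, but tracing distal to the basal body excludes that contribution. Acetylated tubulin alone would overestimate length because it continues into the outer segment axoneme.

Unequal swelling is the most obvious source of a false difference. Central and peripheral retina differ in thickness and may expand differently, which pairing by animal would not remove. Correcting for each sample's local expansion addresses this directly. Cilia may also tilt differently between regions, but tracing through confocal stacks avoids the foreshortening of a single projection. At roughly fourfold expansion, a cilium should span several micrometres, comfortably above the optical resolution.

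Weak staining could make the centrin signal appear to end early. However, brief fixation limits the cross-linking that hinders expansion, and staining after SDS denaturation improves access to epitopes. Both regions are fixed in the same open eyecup, and the thinner periphery should be no harder for antibodies to penetrate. Separating the retina could break some cilia, but the tubulin channel shows whether the axoneme continues beyond the centrin endpoint, making truncation recognisable. Secondary-only controls cover tissue fluorescence and nonspecific secondary binding.

Cell identity also deserves consideration, since cones are more frequent centrally and their cilia may differ. Rods nevertheless greatly outnumber cones across nearly all the canine retina, and the broader cone inner segments are distinguishable after expansion. Mapped punches keep the sampled regions comparable between dogs.

No identified risk seems likely to produce a consistent regional difference, so the project should go ahead as planned. The proposed result would support, with reasonably high confidence, the conclusion that peripheral rods have shorter connecting cilia, as defined by centrin, at the sampled positions in adult dogs.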